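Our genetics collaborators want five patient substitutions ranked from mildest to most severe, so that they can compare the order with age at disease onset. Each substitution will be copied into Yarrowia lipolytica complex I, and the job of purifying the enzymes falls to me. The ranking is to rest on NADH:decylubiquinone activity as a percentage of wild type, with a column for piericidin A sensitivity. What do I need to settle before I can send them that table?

The order is only meaningful if each rate belongs to complex I. The patients have no NDH2, but my yeast does, and this alternative dehydrogenase can survive nickel-affinity and size-exclusion purification. With NADH, it can make an inactive variant look active and resistant to piericidin. Carryover also varies widely between preparations, so I could end up calling the worst substitution mild. One shared blank would not correct that, and a clean native gel would not exclude it.

I'll therefore collect the ranking data with deamino-NADH. Complex I oxidizes it and NDH2 uses it poorly, which largely removes the false rate. Every variant and the wild type will get 200 µM deamino-NADH and 200 µM decylubiquinone, with and without 1 µM piericidin A.

A small background will remain, and inhibited wild type shows me its size. Any order among variants at that level would be meaningless. I'll send a table ranked by piericidin-sensitive deamino-NADH activity, with all variants at background tied in the most severe group as having no detectable activity.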